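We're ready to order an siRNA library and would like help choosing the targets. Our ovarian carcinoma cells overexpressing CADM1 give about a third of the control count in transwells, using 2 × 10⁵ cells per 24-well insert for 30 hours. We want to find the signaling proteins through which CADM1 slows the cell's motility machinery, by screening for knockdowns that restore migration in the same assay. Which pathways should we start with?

The usual approach is to screen under the conditions that gave the phenotype, but yours may be measuring cohesion. CADM1 mediates cell-cell adhesion, and on a full membrane cells can anchor each other on top. Your hits might merely loosen clumps, while CADM1 itself might even speed up single cells. Such reversals are thinly documented, so check before ordering.

Seed both lines at 2 × 10⁴ and 2 × 10⁵ per insert. Fix sets at 4, 8 and 16 hours, within one doubling time, and inspect them before swabbing. Adopt the earliest countable endpoint at which both sparse lines are mostly unclustered. Make up for low counts with whole-membrane scoring and extra inserts. Then compare the CADM1-to-control ratio between densities at that endpoint.

If the deficit persists in sparse inserts, screen motility regulators under those conditions. If it appears only in dense ones, investigate adhesion first. If CADM1 raises sparse migration, report both effects and redesign the screen to find knockdowns that remove that gain.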